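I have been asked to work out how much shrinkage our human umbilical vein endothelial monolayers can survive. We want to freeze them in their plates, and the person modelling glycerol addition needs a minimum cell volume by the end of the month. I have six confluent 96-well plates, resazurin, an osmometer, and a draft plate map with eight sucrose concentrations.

The draft would tell me what these cells tolerate in sucrose, but I would be reporting that as a property of volume. Sucrose can injure attached endothelium more than NaCl at equal nominal osmolality, so my limit might be needlessly tight. Salt alone could flatter what is safe in sugar. I need both.

I'll match them from 500 to 4000 mOsm/kg in the same HEPES saline with calcium and magnesium, weighing per kilogram of water and checking by osmometry. Each well gets a resazurin reading, 15 minutes of exposure, a return to isotonic buffer, and another reading after 24 hours in culture. Yield is the after-to-before ratio divided by that of identically washed isotonic controls.

Overlapping curves would support shrinkage as the cause. If they separate, I'll recheck osmolalities and look for detached cells. Labs disagree about this gap, and sucrose nonideality may contribute, so my plates must settle its direction.

I'll pick an osmolality below where the worse curve drops. Isotonic osmolality divided by that gives the modeller the minimum osmotically active volume fraction, pending a full glycerol run.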